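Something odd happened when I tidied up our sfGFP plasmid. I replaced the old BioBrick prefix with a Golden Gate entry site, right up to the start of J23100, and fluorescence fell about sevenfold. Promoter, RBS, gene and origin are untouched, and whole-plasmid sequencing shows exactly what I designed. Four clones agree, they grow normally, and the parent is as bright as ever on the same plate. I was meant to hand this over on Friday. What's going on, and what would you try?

You've most likely changed the promoter's strength by changing its upstream neighbor. J23100 begins right at its -35 box, and RNA polymerase also contacts the DNA from about -40 to -60, which is exactly what you replaced. That region can shift output severalfold, with AT-rich sequence generally helping, and even the four-base overhang next to the promoter could account for your whole drop. Four matching clones, clean sequencing and a bright parent make further troubleshooting of the cloning unnecessary.

I'd restore the 40 or so bases that sat immediately upstream of J23100 in the parent and put the Golden Gate site beyond them. Check that the restored stretch contains no site for your assembly enzyme, and that it stays attached to the promoter after assembly. That also buffers the promoter against whatever the next person clones in, though they should still check expression in their final construct. One round-the-horn PCR with tailed primers, followed by DpnI, phosphorylation and ligation, should do it.

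If the old prefix has to go, use a spacer already characterized with J23100, or screen for one, since even spacers designed to be neutral change expression unpredictably. Insert 36 random bases between the site and promoter in the dim plasmid by the same PCR, with 18 degenerate bases on each primer. Measure about two 96-well plates of clones, ideally by flow cytometry, then retest and sequence those that match the parent, and keep spacer and promoter together as one part. I'd order these primers alongside the main fix anyway. RiboJ wouldn't address this, since it insulates the downstream side.

Less likely, the edit removed an accidental promoter that was contributing to the parent's signal, or created one that interferes with J23100. Restoring the flank should fix the first. If it stays dim with the original flank back, suspect the new site itself, and change its filler bases or put a bidirectional terminator between it and the spacer. A stronger RBS is the fallback if only brightness matters.

Allow about three days from receiving primers to having a result, or about a week for the screen. You can spot bright colonies under blue light, then compare fluorescence per OD with the parent and the dim version while sequencing runs. If that misses Friday, hand over the parent and the current plasmid with a note about the sevenfold difference, and send the corrected one next week. The dim version should still be fine for assembly if its expression level isn't critical.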